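Pretreat cells with bafilomycin, and the internalised receptor IL-10RB can readily be seen in compartments marked by the autophagy protein LC3. Without this brake on trafficking and breakdown, it is hardly seen there, probably because it moves on so soon. Untreated images therefore undercount deliveries.

Cytochrome c escaping from damaged mitochondria can be undercounted too. In brain immune cells exposed to amyloid beta, it probably continues outward in shed vesicles, so a line that releases more may hold less in its cytosol. Both readouts blend the rate of arrival with the length of stay.

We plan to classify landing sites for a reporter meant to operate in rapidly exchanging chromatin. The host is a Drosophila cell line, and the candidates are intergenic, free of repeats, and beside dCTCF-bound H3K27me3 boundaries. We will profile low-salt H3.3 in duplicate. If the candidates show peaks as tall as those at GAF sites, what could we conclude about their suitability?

We could conclude only that they are rich in H3.3. The landing site is our compartment, and H3.3 its visitor. Short stays hide arrivals in the cases above, but long stays could inflate them here, leading us to put the reporter in unusually stable chromatin.

Although that mechanism has not been tested, H3.3 and turnover do diverge at dCTCF-bound boundaries: the variant peaks where labelling of new histones is below neighbouring levels. At GAF sites they climb together. The evidence is averaged from one fly line and cannot classify an individual site. We have no exported fraction to assay, so follow incoming histones instead.

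1. Record the peaks as enrichment, noting that turnover in this class is probably locally low.
2. Measure CATCH-IT labelling and nucleosome density in the host line.
3. Check that GAF sites show increased labelling.
4. Accept a candidate only if its own labelling reproducibly exceeds its flanks after accounting for occupancy.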